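Anyone culturing lung cells in air would assume that equal nanoparticle doses per area make a fair comparison of transport. But my reading says that lines build very different depths of surface liquid. Deeper liquid might delay crossing and make the cells look slower, although that explanation is unproven.

What I take from this is that equalising the obvious input can leave another difference feeding the result, and the group that has more of it gets mischaracterised.

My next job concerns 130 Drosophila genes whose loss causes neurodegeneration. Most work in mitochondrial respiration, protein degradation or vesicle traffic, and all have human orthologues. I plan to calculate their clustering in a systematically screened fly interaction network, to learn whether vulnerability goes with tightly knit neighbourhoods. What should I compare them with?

Equal screening is my equal dose: it leaves the groups' own makeup unequal. Function could be my liquid depth. These processes rely on large complexes, which are densely connected, so random controls would probably make neurodegeneration seem tied to clustering. This happens with human disease genes; in flies I can only suspect it until I check.

The check is a comparison with non-disease sets doing the same mixture of jobs, because those jobs have network positions that neither even screening nor degree matching cancels. Depth is a single quantity, whereas each gene has several annotations, so I must fit them all together. I'll choose several dozen process terms, draw 130 annotated controls, and accept random replacements only when the summed squared differences in term counts fall. After 1,000 independent runs, each to a plateau, I'll see whether the excess clustering remains.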